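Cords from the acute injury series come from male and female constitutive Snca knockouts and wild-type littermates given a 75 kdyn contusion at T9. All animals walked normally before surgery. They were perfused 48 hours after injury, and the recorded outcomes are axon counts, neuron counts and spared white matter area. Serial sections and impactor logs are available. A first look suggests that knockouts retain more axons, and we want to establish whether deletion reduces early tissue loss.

A rushed assessment could label these counts inconclusive until the line has been tested with a dopamine agonist. That would apply a behavioural caution to an anatomical result. The caution matters when walking scores stand in for neuroprotection: injured knockouts may lack drive to surviving circuits and so score poorly despite better sparing. Scoring before and 15 minutes after a D1/D5 agonist helps to interpret such a deficit.

This series measures only tissue. Weak drive to stepping circuits cannot make a surviving axon vanish from a stained section, so proceed with routine histology.

1. Review the force and displacement logs using the preset exclusion rules. Unequal impacts can imitate protection.
2. Code the slides and stain both genotypes in the same batches. This prevents observer expectations and staining variation from tracking genotype.
3. Define the epicentre as the section with the least spared tissue. Damage changes steeply with distance, so cords need a common reference point.
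4. Count axons and neurons at fixed intervals out to about 600 µm on either side. Use identical regions and sampling rules so that the counts are comparable.
5. Measure spared white matter separately. Similar areas can contain different numbers of axons, so an unchanged area does not cancel a difference in counts.
6. Compare genotypes across distance with the mouse as the experimental unit. Treating sections as independent animals exaggerates precision.
7. Include sex in the analysis and show males and females separately. Neuron sparing may be confined to one sex.

If the blinded counts confirm the first impression, report greater axon sparing in knockouts at 48 hours, with the effect size and its uncertainty. Keep the claim to that time point, since degeneration continues afterwards. No additional drug-tested cohort is needed to answer this question.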